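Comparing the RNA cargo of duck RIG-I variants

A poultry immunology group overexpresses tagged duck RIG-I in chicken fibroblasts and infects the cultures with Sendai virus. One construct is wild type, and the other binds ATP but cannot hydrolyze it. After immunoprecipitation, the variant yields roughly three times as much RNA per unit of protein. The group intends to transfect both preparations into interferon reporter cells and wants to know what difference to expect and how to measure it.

Design the assay for a variant signal near background. Simple dilution predicts one-third of wild-type activity per nanogram, but this assumes that the variant still captures its full share of viral RNA. RIG-I uses hydrolysis to leave host duplexes. Without it, the protein apparently becomes trapped on abundant host RNA, especially 28S rRNA, and little remains free for viral ligands. This explanation is inferred from overexpressed human RIG-I, so test it for the duck protein as follows.

1. Define background with pulldowns of an irrelevant protein and an RNA-binding mutant, both from infected cells.
2. Include an ATP-binding mutant equivalent to human K270I. The human version cannot signal but recovers normally stimulatory RNA, so the two kinds of ATPase defect must be kept distinct.
3. Record RNA and protein recovery, and compare 28S:18S ratios in inputs and pulldowns. Selective 28S enrichment suggests trapping on ribosomes.
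4. Transfect equal masses, starting near 250 ng per well of a 24-well plate, alongside a dilution series of the wild-type preparation.
5. Subtract background and find the wild-type mass that matches the variant's signal. Divide it by the variant mass transfected to obtain relative activity, A.
6. Calculate A × Y, where Y is the variant-to-wild-type ratio of RNA yield per recovered protein. A product near one fits dilution, whereas a much smaller product indicates lost stimulatory RNA. If the signal is at background, report an upper bound.
7. Quantify viral RNA in inputs and pulldowns, because a constitutively active variant could induce interferon and suppress infection. Also mix the two preparations to check for inhibition of the reporter.

Include ATP in any confirmation with purified proteins, since wild type also holds on to ribosomes when it has nothing to hydrolyze.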